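Dear colleague,

In rodent malaria parasites, the bare DNA-binding protein TetR can switch on a reporter, for reasons unknown. An activating domain fused to it may therefore look effective while adding nothing, however often the measurement is repeated.

Untagged delivery particles can similarly glow in an assay for tagged protein, possibly because their own proteins weakly activate the detection enzyme. Buffer blanks miss this. In each case, something accompanying the tested feature supplies a reproducible signal.

Now to your plan.

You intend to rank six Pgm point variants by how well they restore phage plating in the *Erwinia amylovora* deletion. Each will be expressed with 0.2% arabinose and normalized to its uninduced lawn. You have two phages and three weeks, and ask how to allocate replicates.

Your denominator lacks an ingredient present in every numerator, so repetition would only sharpen any bias. Arabinose accompanies your variants as TetR accompanies its domains and particles accompany their tags. Dead variants could appear active.

Indeed, arabinose itself restores some phages' infection of this mutant, with no apparent bypass or recovery of bulk exopolysaccharide. Complete rescue would hide differences that no subtraction could recover.

Spend the first week testing both phages on the empty-vector mutant, with and without arabinose. Keep a phage that it still resists, or change to a non-sugar inducer. Then run perhaps three independent cultures per variant, including the wild type and induced empty-vector mutant every day, and rank by gain over that mutant.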